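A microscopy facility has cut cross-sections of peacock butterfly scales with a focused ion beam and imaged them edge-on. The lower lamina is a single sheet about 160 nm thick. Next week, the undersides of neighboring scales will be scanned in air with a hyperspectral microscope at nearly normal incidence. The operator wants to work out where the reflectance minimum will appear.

Light reflects from both faces, with a path difference of 2nd·cosθ for thickness d and internal angle θ. One reflection flips phase, so minima fall at λ = 2nd·cosθ/m. With n = 1.56 and m = 1, that gives about 500 nm.

Real laminae, however, reflect as though 20–25 nm thicker than their sections, which neither tilt nor metal coating explains. Therefore add an empirical 40–80 nm and predict 540–580 nm. Results differ between laboratories, so calibrate the offset with paired sections and spectra of several thicknesses, then test it on fresh scales.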